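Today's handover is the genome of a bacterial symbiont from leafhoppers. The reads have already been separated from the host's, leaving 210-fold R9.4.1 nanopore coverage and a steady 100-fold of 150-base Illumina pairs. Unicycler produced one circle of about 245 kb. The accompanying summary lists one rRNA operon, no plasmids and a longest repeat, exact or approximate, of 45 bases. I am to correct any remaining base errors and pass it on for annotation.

The ordinary move is to polish with the Illumina reads and check the result. Is there any reason to do more here?

With most bacteria sequenced this way, there would be. Unicycler tends to leave errors in repeated operons and insertion sequences, where short reads cannot be assigned to the right copy. That is the likely reason why running medaka before NextPolish gives a better final genome, despite the many indels it introduces along the way.

But the longest repeat here is 45 bases. A single 150-base read crosses it with unique sequence on both sides, and the rRNA operon has no second copy to be confused with. Coverage is steady as well. There is no region that only long reads can reach, so medaka has no evident job to do. I will use short reads alone.

1. I will trim adapters and poor ends from the Illumina pairs, if that has not been done.
2. I will run NextPolish directly on the Unicycler circle. One round will probably be enough, and I will repeat it up to four times in total if bases keep changing.
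3. I will map the pairs back and confirm that depth and mapping quality hold up all the way round, checking the join on a rotated copy.
4. I will align the polished and original sequences with MUMmer, list substitutions and indels separately, and look at the reads under each edit. In homopolymers I will give the Illumina evidence more weight.

Once the sequence has stopped changing and the reads support the edits, it can go for annotation. I will record the repeat length in the methods so that the choice is easy to follow.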